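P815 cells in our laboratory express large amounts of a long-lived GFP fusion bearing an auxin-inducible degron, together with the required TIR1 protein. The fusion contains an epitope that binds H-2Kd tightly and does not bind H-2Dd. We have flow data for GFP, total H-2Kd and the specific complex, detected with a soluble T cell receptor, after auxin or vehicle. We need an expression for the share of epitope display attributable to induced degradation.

A large, long-lived GFP pool means that auxin releases many hours' worth of a tight binder almost at once. Since peptide availability can restrict class I export and stability, this can enlarge the surface H-2Kd population.

Write the specific fluorescence as B + U with vehicle and B + U + D with auxin. Here B is background from stained antigen-free cells, U is baseline display and D is added display. Subtracting B leaves untreated = U and treated = U + D. The desired percentage, 100 × D/(U + D), is therefore 100 × (1 − untreated/treated).

Now suppose the added complexes raise total H-2Kd by a factor g. Normalizing to it gives 100 × (1 − g × untreated/treated), which is too small. Keep g as a separate result.

Specificity must then come from measurements the epitope cannot feed. Stain H-2Dd, and repeat both treatments in TIR1 cells lacking the fusion. If only H-2Kd rises, and only with the fusion, extra peptide supply is supported. Evidence for such rises is thin, so determine g across 30 minutes to a day.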